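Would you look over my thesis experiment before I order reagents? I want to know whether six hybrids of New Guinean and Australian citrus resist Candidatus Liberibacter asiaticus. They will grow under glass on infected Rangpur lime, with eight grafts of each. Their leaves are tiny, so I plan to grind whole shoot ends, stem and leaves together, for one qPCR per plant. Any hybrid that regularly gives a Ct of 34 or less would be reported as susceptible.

The change that matters most is to stop grinding stem and leaves together. Oceanian scions grown like yours can have a positive stem, even at the apex, while their leaves and forced regrowth test negative and their budwood does not infect recipients. A mixed extract could make such a plant look susceptible.

Collect enough leaves for 0.5 g of midribs, and put any bark, 0.3 g, in its own tube. Use 100 ng of DNA per 16S reaction. Your cutoff of 34 is right, with values between 34 and 36 suspect and anything higher negative. Establish that each rootstock is infected, and carry sweet orange scions through the entire experiment.

Allow 24 months for leaf sampling. Meanwhile, graft two 3–5 cm shoot ends per scion onto healthy sweet orange, prune the recipients' tips at three months, and sample 4–6 leaves at months 12 and 24. Finish by heading the original scions back to 5 cm above the union and sampling 5–10 fresh leaves on day 30.

Keep plants whose bark alone amplifies, and report as resistant the hybrids that stay negative in leaves, regrowth and recipients while sweet orange turns positive.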